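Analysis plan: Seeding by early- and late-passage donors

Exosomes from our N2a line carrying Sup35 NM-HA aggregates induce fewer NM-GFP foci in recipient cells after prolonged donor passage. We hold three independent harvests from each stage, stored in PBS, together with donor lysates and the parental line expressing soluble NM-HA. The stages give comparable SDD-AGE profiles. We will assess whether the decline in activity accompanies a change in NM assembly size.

Every size profile so far was obtained after exposure to SDS. Sensitive assemblies would have dissociated, and agarose barely separates small oligomers, so the stages may still differ substantially.

We will therefore cross-link unlysed exosomes, equalized for NM-HA using untreated blots. Each 10 µL sample will receive 5 µL of fresh 0.015% glutaraldehyde, giving 0.005%. After 15 minutes at 37°C, we will add 1 µL of 1 M Tris-HCl, pH 8, and then SDS sample buffer. Samples will run on a 4–12% Bis-Tris gel, which we will blot whole. Our outcome is the proportion of lane signal in monomer, discrete oligomers, and larger multimers.

Parental exosomes and lysate will be treated identically. Soluble cargo can smear in exosomes while remaining monomeric in lysate, so parental exosomes will define the background. Aliquots sonicated beforehand will test for confinement effects. Donor lysates cannot replace exosomes in the comparison.

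Evidence that small oligomers seed better is thin. We will count particles before interpreting activity, since older donors might simply release fewer vesicles.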